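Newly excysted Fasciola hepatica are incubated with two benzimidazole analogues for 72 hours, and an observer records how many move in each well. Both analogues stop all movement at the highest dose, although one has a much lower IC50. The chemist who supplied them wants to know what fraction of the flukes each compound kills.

Every fluke is moving, paralysed or dead, so motionless fraction = paralysed fraction + dead fraction. One measurement cannot fix two unknowns. With all flukes still, mortality could lie anywhere from 0% to 100%. Potency adds no constraint, since juveniles can survive for days at roughly a thousand times a motility IC50.

These data therefore give motility inhibition, with survival undetermined. To obtain the missing measurement, stain the same flukes with fluorescein diacetate and propidium iodide, alongside live and killed controls. Green alone means viable, and red alone means dead. Then viability (%) = 100 × viable / examined.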